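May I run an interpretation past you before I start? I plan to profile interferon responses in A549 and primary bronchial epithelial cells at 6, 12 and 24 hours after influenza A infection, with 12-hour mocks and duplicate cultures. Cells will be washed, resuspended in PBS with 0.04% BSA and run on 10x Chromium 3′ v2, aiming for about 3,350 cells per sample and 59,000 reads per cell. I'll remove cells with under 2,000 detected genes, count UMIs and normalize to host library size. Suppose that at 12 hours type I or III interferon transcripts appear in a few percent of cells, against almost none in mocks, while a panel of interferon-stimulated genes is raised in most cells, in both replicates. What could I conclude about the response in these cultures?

Droplet sequencing captures a fraction of each cell's transcripts at one moment, while secreted interferon spreads through the culture and induces its target genes in neighbours. Could missed transcripts make widespread production look rare? Some weak producers will be missed, but strongly induced interferon genes yield many copies, and cells with over 2,000 detected genes should usually reveal them. Dropout is unlikely to hide a strongly expressing majority.

With quiet mocks and agreeing replicates, you could conclude that at 12 hours a small minority of cells express appreciable interferon while most mount an interferon-stimulated gene response, consistent with paracrine signalling. Report the percentage as cells detectably expressing interferon at that time.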